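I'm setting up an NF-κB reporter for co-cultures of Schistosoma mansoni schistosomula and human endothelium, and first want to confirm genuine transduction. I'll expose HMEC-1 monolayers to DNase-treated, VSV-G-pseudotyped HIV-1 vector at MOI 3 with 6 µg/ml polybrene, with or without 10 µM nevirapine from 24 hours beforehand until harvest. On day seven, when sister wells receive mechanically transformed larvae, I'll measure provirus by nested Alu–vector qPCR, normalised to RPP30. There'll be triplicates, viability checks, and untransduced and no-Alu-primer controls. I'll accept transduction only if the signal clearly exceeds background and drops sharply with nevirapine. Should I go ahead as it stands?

The likeliest source of false signal is transfer plasmid left in the vector stock, since DNase rarely removes it all. HMEC-1 adds a twist because it expresses SV40 large T antigen, so a plasmid carrying an SV40 origin might persist or replicate over your seven days. However, free plasmid has no neighbouring Alu and is copied only linearly in the first round, which your no-Alu control measures. The same holds for unintegrated vector circles. Even integrated plasmid or residual producer-cell DNA would be indifferent to nevirapine and fail your acceptance rule.

That puts weight on the drug working. Nevirapine inhibits ordinary HIV-1 reverse transcriptase in cells at tens to hundreds of nanomolar, so 10 µM gives roughly a hundredfold margin, and it is present throughout. Standard packaging constructs encode a sensitive enzyme, and VSV-G changes entry without bypassing reverse transcription. Toxicity from the drug or polybrene is unlikely to mimic inhibition at these doses, particularly as RPP30 corrects for cell number and you are checking viability.

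Sensitivity also looks comfortable. A nominal MOI of 3 would reach about 95 percent of cells, and even a tenfold lower effective titre on HMEC-1 would reach about a quarter. A typical 100 ng input represents around 15,000 cells and would then contain thousands of proviruses. Only those near an Alu amplify efficiently, but that leaves plenty for nested detection. Any irregularity in RPP30 copy number in this immortalised line is shared by both arms and cancels.

Finally, the schistosomula cannot contribute DNA or take up vector in the wells you measure, because they go only into sister wells. How the reporter responds to them is a separate question from the one this assay is meant to settle.

Yes, go ahead as it stands. A signal well above both backgrounds that collapses with nevirapine would leave me very confident that your endothelial cultures carry reverse-transcribed, integrated vector on the day the larvae are added.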